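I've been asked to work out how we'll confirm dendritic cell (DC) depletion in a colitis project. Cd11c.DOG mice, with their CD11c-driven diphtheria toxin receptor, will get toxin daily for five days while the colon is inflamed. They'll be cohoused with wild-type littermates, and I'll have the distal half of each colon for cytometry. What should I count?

"DCs" covers several populations, and if they move in opposite directions their sum may go nowhere. Bacteria do this under some antibiotics: individual cells' light-scattering spectra shift opposite ways, so a susceptible culture averages out as apparently resistant.

In allergic lung, repeated CD11c-directed depletion removes conventional DCs while CD64+ inflammatory DCs rise enough to keep the totals up. For colon that's only a suspicion, but it could make me discard a working experiment.

So I'll judge depletion by subset. I'll stain XCR1, CD11b, Mgl2, CD64 and CD26, set gates on inflamed colon, and count cDC1s, cDC2s and inflammatory DCs separately against colitic, toxin-treated wild types. If there is masking, conventional losses should appear beside inflammatory gains.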